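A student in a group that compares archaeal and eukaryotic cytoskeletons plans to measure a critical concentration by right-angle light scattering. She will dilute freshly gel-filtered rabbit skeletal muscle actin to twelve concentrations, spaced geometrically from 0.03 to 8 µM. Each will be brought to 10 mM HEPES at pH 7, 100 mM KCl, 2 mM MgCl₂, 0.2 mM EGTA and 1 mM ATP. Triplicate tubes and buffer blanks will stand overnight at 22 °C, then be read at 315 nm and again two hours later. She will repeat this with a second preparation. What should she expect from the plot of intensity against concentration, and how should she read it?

On linear axes, the plot should be nearly flat at the lowest concentrations and then rise roughly linearly. Monomers scatter very little, and above the critical concentration essentially all additional actin enters filaments, whose scattering is approximately proportional to their mass. With this salt, magnesium and ATP, the bend will probably lie around 0.1 to 0.2 µM. Her concentrations increase about 1.66-fold per step, placing three or four below it and plenty above.

Other things could produce a similar bend. Slow nucleation could leave dilute samples unpolymerised and inflate the apparent threshold, but overnight incubation should largely overcome this, and the second reading will expose appreciable continuing growth. A detection floor could also create a flat region. In that case, however, the rising line would extrapolate to the origin after blank subtraction, whereas a true threshold gives a positive concentration intercept. Inactive protein could shift that intercept, although fresh gel filtration and a second preparation make a large unnoticed effect unlikely.

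Dust and aggregates scatter strongly, but should appear as erratic triplicates rather than a reproducible line. Absorption by ATP and protein is negligible at 315 nm, and 1 mM ATP is ample for overnight turnover. The highest concentrations may curve slightly as filaments interact, which would be visible in the plot.

The experiment can proceed as designed. She should fit the linear rising portion of the blank-subtracted data, weighted by replicate scatter, and take its intersection with the monomer baseline for each preparation. The concentration axis should be linear, since a logarithmic one makes even simple proportionality look like a threshold. The result is the steady-state critical concentration of ATP-actin in this buffer at 22 °C.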